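A biochemist would naturally assume that a spin which pellets clusters of one form of CaMKII will pellet clusters of another. Yet 16,000 × g collects this enzyme's alpha clusters and leaves most beta clusters behind, probably because they are smaller or looser. At 100,000 × g, beta clustering appears.

A difference in degree has masqueraded as a difference in kind, because the easy case set the test.

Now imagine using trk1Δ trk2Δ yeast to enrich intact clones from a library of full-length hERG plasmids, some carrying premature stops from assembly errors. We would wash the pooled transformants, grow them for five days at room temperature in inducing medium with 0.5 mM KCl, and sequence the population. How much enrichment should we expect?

Notice that we've borrowed our stringency from proteins that excel at the job. Whenever a working system falls short of such a threshold, it joins the failures at background. Low potassium is our moderate spin, efficient transporters are alpha, and hERG is beta. So we may get no enrichment whatever, and wrongly decide that the library contains nothing functional.

The analogy can't supply the right concentration. As a matter of observation, hERG can rescue at about 5–10 mM KCl, though not at 1 mM or less. Because laboratories have had mixed results, test that before committing your library.

Grow intact hERG and empty vector separately across 0 to 100 mM, sampling closely from 2 to 20 mM. Too much potassium lets broken clones multiply as well. Enrich where intact hERG has its greatest reproducible advantage, perhaps near 7.5 mM, just beneath the point where empty-vector cells start growing.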